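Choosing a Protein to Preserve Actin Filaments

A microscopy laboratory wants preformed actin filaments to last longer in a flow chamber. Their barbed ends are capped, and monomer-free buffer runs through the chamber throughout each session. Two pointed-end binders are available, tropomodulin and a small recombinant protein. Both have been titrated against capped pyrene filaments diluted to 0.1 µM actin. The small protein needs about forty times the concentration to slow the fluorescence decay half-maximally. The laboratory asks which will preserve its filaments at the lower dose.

Begin by asking what the filament ends will be doing. A dilution assay can mislead when it is used to infer affinity or potency against growth, because some cappers block incoming subunits at around a hundredth of the concentration needed to retain departing ones. Those questions call for a separate elongation titration.

In this chamber, however, the buffer supplies no monomers and carries away those released. The filaments can only shrink. The existing assay therefore measures the activity that matters, and the usual analysis applies.

Fit each decay to a single exponential and divide its rate by the rate without a pointed-end binder. For each protein, fit r = 1 − A·c/(K + c), where r is relative rate, c is concentration, A is maximal fractional inhibition, and K is the half-maximal inhibitory concentration. The dose needed for a chosen fractional protection p is c = K·p/(A − p), provided that p is below A.

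Given comparable plateaus, tropomodulin protects equally well at about one fortieth of the dose. Choose it, and include it in the flowing buffer.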